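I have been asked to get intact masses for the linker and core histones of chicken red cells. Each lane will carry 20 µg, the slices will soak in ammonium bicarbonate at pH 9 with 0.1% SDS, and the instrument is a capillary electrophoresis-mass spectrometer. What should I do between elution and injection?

The SDS must go, and the habitual method floods the sample with a solvent that has chemistry of its own. Whenever a step can do more than its assigned task, its side products risk being counted as sample. I remember this from RNA-end libraries, where an unmodified primer yields byproducts that behave like real tags, possibly because the enzyme copies the primer and switches templates.

My false tags would be peaks spaced by 98 Da, which acetone produces in these eluates, probably because base condenses it into something that reacts with protein. I would report too many proteoforms and too little of each real one. It is also a quirk of this system that acetone can leave no detectable H1.

Working cold or fast is no dependable escape. I will instead add one-third volume of 100% (w/v) trichloroacetic acid, reaching about 25%, which keeps H1 in a pellet I can redissolve. After 30 minutes on ice and a spin, I will rinse that acidic pellet twice with cold acetone and dry it before adding any basic buffer.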